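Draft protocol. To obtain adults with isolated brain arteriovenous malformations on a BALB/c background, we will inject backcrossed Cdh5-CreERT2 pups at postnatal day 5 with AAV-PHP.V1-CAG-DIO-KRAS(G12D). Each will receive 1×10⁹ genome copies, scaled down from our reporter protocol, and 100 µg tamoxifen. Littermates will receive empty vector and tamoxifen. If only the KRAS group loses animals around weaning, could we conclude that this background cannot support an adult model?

Comments. Tamoxifen toxicity is the obvious objection, but the surviving littermates would have had it too.

My concern is that the dose descends from a procedure with a different goal. A figure set for one class of cases treats that class's needs as universal. Hospital laboratories meet this when one cutoff for the clear zone around an antibiotic disc serves all staphylococci: resistant isolates of one species can pass, probably because its zones are normally so large.

Reporter doses are meant to reach many cells, while isolated lesions probably require very few. In the established mouse model, 1×10⁹ copies gives nearly 60 lesions and reduces survival, whereas 3×10⁷ gives about two and allows adulthood. I suspect an overdose here too, although susceptibility on your background could differ either way. You might therefore discard a usable strain. Set the dose by the number of lesions you want:

1. Pilot 1×10⁷, 3×10⁷ and 1×10⁸ copies on this background, keeping the age and tamoxifen schedule fixed.
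2. Count lesions across whole brains, and record survival to adulthood.
3. If lesions number in the dozens, reduce the dose at least tenfold.
4. Judge the strain at whichever dose gives about two lesions.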